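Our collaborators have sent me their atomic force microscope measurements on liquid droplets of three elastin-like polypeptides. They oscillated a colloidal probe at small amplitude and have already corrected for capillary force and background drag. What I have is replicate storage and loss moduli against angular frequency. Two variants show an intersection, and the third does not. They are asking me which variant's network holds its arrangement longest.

Using a cantilever doesn't change how relaxation modes add up. If quick chain motions supply more than around a quarter of the viscosity that the network supplies, an intersection will mainly time those quick motions. Inverting it could make the longest-lived network look like the shortest-lived.

I'll treat all three variants alike and fit each to a pair of Maxwell elements, which needs no intersection. The storage modulus is Σ ηᵢτᵢω²/[1 + (ωτᵢ)²], and the loss modulus is Σ ηᵢω/[1 + (ωτᵢ)²]. Both go into one error-weighted fit with common, nonnegative viscosities ηᵢ and times τᵢ. I'll drop an element if the data don't justify it. The longer time, τ₁, is what I'll rank.

My main practical worry is whether the probe was driven slowly enough to reach 1/τ₁. I'll resample the replicates for error bars and request lower frequencies if τ₁ wanders. The two viscosities should also sum to the low-frequency G″/ω.

My reply will include both times and the viscosity ratio. If a spectrum looks like a broad power law, I'll explain that it may have no single network time.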